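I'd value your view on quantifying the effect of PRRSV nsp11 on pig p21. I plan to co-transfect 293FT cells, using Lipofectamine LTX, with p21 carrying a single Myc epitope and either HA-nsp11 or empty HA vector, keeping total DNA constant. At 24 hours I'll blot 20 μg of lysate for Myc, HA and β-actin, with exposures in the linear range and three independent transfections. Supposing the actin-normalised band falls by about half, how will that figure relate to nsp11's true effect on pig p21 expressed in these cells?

The first thing I would weigh is whether the tag changes p21's behaviour. The protein is small, largely disordered and turned over in roughly an hour, and bulky terminal additions can stabilise it. A single Myc epitope, though, adds only about ten residues to some 164. Any change in baseline expression applies to both arms and cancels in the ratio. To mislead you, the tag would have to create or block the response to nsp11 specifically, which is possible but unlikely for one short epitope.

Next is whether the effect gets diluted, either by cells that receive p21 without nsp11 or by protein made before nsp11 accumulates. Lipid complexes deliver many copies of premixed plasmids, so most Myc-positive cells should express both, and untransfected cells contribute no Myc signal. Even if a tenth of the control signal came from cells that would miss nsp11, an observed 50% fall would mean about 56% in the rest. Twenty-four hours also spans many p21 half-lives, so early protein should have gone.

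Finally, nsp11 is an endoribonuclease and could lower p21 partly by reducing RNA or plasmid expression more broadly. Long-lived actin would barely register that. This could contribute appreciably, but it concerns how and how selectively p21 falls, since the loss of protein would still be real. You would need a co-transfected unrelated reporter, p21 mRNA measurements and a chase before claiming selective degradation.

With matched DNA and linear detection, your figure should be a fair estimate: nsp11 roughly halves the level of pig p21 expressed in these 293FT cells at 24 hours, at that plasmid dose. I would not expect the single Myc tag to bias it materially in either direction.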